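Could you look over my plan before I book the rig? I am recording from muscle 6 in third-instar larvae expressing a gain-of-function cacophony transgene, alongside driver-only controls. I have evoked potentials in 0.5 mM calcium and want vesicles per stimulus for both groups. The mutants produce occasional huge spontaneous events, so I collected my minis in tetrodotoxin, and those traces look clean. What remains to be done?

You still need a trustworthy quantal size. Tetrodotoxin removes the giants, but the remaining minis can stay inflated, probably because some contain several vesicles, and you could undercount release by roughly 40%.

In toxin-free saline, titrate calcium down for each genotype until about 80% of suprathreshold stimuli fail. Start near 0.14 mM; mutants may need 0.1 mM or less. Histogram about 100 successes and use the first peak above the failures as your divisor. The multivesicular explanation rests on indirect evidence, so check that this peak holds at still lower calcium and compare it with control minis.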